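What does a convenient assumption cost? Population geneticists often treat a continuous culture as though it reproduced in distinct rounds. For a strongly favoured variant, the fitted trajectory looks excellent, but the variant is inferred to arise too often. That rate has been stretched to cover the model's faulty timing.

Plant virologists count the genomes founding a cell's infection from how often two reporter colours coincide. For unknown reasons, one colour may contribute less, making coincidences scarce. A calculation that insists on equal shares can explain this only by lowering the count. In each field, an untested simplification is paid for in the final estimate.

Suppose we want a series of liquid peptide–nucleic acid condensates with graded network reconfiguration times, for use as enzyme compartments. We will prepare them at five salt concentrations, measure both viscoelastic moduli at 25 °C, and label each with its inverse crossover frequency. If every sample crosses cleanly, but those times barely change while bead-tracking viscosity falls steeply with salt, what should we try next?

The labelling step fixes the number of modes at one, much as the other methods fix the life cycle or the colour shares, and leaves one timescale to bear any error. With two modes, the equations show that this timescale is too short and can be almost blind to the slower process. At equal viscosities, with a fast time of 30 ms, cutting the slow time from 900 to 300 ms merely moves the crossover time from 32 to 36 ms. We might abandon a perfectly good series.

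Reanalyse before reformulating. The crossing can follow conformational motion whenever the fast mode's viscosity is more than about a quarter of the slow mode's. Unlike the culture bias, this needs no separate simulations to assess, because the sweeps can resolve both modes. Fit two Maxwell components to both moduli from several starting guesses, adding lower frequencies if the slower time is poorly constrained. Label the compartments with that time, which should shorten as salt rises.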